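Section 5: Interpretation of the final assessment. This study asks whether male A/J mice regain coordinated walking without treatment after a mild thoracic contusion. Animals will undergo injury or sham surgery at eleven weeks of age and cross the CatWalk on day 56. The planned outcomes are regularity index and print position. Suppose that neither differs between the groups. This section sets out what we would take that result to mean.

Such a result would not establish recovery. In A/J males at this stage, both outcomes can look the same in injured and sham animals while a deficit persists. Even shams have a regularity index of only about 50% and abnormal print positions. That baseline probably conceals the injury's effect on print position, and may do so for regularity.

The injury does alter girdle support, the time spent on both forepaws or both hindpaws alone, and four-paw support. We therefore amend the analysis as follows.

1. Extract both support measures from at least three uninterrupted, correctly labelled crossings per mouse.
2. Compare injured mice with our A/J shams, since norms from another strain would make both groups look impaired.
3. Repeat the comparison with speed as a covariate, because slower walking also changes support times.
4. Collect blinded Basso Mouse Scale scores that week, expecting injured mice to remain below normal.

If support differences survive adjustment or Basso scores remain depressed, we will report a persistent deficit even with sham-level regularity and print position.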